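A tool that seemed exclusive where it was first examined may pick up other cells elsewhere, whose behaviour is then misassigned.

Mouse innate lymphoid cells, for example, are often counted with a Rorc reporter after T cells have been excluded by their receptor. T cells with little surface receptor survive this filter and, sharing the reporter, can swell the count severalfold.

Likewise, antibodies to CD4 are used to remove helper T cells because mouse B cells lack it. Many rat spleen B cells carry it, so the same procedure is expected to throw them away too.

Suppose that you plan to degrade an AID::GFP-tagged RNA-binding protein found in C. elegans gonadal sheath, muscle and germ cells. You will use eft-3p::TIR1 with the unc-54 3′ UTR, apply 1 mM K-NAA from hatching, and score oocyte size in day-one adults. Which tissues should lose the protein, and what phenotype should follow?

The driver does the selecting here, and germ cells risk being caught as the rat B cells are. Abnormal oocytes could then be blamed on the sheath when the defect is their own.

Expect somatic loss, but allow for strong germline loss too. This driver can cause it, probably through slight germline TIR1 expression. Because laboratories report differing outcomes, check each target.

1. Measure GFP in three distal germline regions, with and without auxin.
2. Subtract untagged background, and divide by the corrected signal of tagged worms lacking TIR1.
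3. Compare germline depletion (sun-1p) with sheath depletion (lim-7p), measuring germline protein in both.
4. Report somatic action only if oocytes change while germline protein is preserved.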